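A fly geneticist would assume that a domain swap intended to prevent receptor cleavage affects only cleavage. In Robo3, it leaves cutting intact and removes binding to a helper protein, so weak signalling could be blamed on the wrong process.

Similarly, replacing a membrane enzyme's stem with a minimal linker can lower activity, possibly through misfolding, although the stem's sequence is dispensable for activity. Each replacement disturbs something besides its target.

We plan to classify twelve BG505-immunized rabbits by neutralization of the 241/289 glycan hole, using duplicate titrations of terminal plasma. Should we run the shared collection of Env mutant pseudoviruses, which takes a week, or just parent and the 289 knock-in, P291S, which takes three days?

The shorter route rests on one supposedly selective change, so any collateral damage gets credited to the intended site. P291S is our swap, and recognition of neighbouring C3/V4 is our lost helper binding. Hole responders could be overcounted.

Take the week, because P291S escape cannot identify the epitope.

1. Run the 241, 289 and 465 knock-ins separately, with mutants at 339, 363, 392, 357–360 and 396.
2. Flag ID50s below 50% of parent.
3. Read 241 loss, with C3/V4 mutants tolerated, as supporting the hole, pending exclusion of fusion-peptide antibodies.
4. Call 357–360 or 396 loss "C3-region."
5. Refine that to C3/V4 given 339/392 dependence with 241 tolerated, or provisionally to C3/465 given 465 loss with 241 and 289 tolerated.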